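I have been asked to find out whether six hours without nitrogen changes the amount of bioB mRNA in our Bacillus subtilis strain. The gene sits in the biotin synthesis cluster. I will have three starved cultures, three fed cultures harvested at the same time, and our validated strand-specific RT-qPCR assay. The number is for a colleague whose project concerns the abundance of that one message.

Do I need the neighbouring genes? I would if bioB were speaking for biotin synthesis as a whole, since readings within one Microcystis cluster go in opposite directions during nitrogen starvation. But my colleague is asking only about bioB mRNA, and the assay tells that message apart from antisense RNA. Nothing the neighbours do could make the answer wrong. I will run the one assay on all six cultures, normalise as usual, and report the bioB fold change with its confidence interval.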